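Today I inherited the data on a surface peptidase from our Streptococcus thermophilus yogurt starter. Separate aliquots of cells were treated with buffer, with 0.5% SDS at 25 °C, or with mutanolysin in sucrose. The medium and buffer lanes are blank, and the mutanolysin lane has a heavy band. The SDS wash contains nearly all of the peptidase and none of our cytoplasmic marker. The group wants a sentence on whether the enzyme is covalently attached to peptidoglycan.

I should simply report that the peptidase is cell-associated and not covalently bound to the wall. I would need a sortase-null strain or linkage chemistry if it had resisted the washes and I wanted to call it anchored, because tight binding can produce that behavior too. Here, mild detergent removed nearly all of it, with no sign of lysis, and that treatment does not break a covalent link to peptidoglycan. The mutanolysin band is expected, since that aliquot never saw detergent. The ordinary reading holds, and I can send the sentence today.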